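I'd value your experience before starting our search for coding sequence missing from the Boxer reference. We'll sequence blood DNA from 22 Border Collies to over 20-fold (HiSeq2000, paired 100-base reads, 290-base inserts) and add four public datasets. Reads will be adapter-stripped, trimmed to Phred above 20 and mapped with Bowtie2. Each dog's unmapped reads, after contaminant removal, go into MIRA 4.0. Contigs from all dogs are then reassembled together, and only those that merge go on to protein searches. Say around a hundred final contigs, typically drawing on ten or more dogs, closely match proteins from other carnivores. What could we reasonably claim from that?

My first question is whether these contigs could be artefacts of assembling short, leftover reads. A shared pipeline can repeat a misjoin, particularly among paralogues, but random errors would hardly build the same carnivore-like coding sequence in ten or more dogs. I might doubt an individual junction, but not the set. Shared contamination would also recur, although residual microbial or human DNA should not match carnivores best.

Next I ask what separates these dogs from the reference besides breed. The reference is an imperfect assembly of one animal, so sequence can be missing even though that Boxer carried it. Gaps, especially around GC-rich first exons, seem a much likelier source of conserved coding sequence than a hundred Boxer deletions. She was also female, so any males will contribute Y-linked genes. Both sources count as missing from the reference, but neither shows a breed difference. I would label contigs found only in males separately.

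Finally, Bowtie2 can reject reads from sequence that is present but divergent. Dogs are similar enough that I expect this to explain few contigs, and aligning the finished set back to the reference, including unplaced scaffolds, will identify them.

I would therefore claim about a hundred well-supported fragments of probable canine coding sequence that are absent from, or poorly represented in, the Boxer assembly. Many probably complete known genes. I would not equate them with a hundred new genes, since several may belong to one gene or to pseudogenes, and calling any of them absent from Boxers would require checking raw Boxer reads.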